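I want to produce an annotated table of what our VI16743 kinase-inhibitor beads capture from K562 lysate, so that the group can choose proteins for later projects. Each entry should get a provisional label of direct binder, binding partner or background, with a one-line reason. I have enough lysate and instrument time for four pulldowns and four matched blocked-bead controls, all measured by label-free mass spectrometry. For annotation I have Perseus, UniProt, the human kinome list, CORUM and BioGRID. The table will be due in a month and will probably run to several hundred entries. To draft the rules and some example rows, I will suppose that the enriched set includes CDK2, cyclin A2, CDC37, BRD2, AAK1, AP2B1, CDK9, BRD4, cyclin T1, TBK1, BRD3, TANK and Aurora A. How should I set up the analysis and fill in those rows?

Four pulldowns against four controls should separate enrichment from background well enough. Proteins absent from the controls could get unstable statistics after imputation, but their detection counts will make that visible. Blocked beads cannot distinguish direct binding from indirect capture, so those labels will rest on annotation. Competition with free inhibitor would not settle this either, since partners leave along with their kinases.

The obvious rule is to call kinases direct binders and their known interactors partners. That works for most of my examples, but it risks mislabeling non-kinases that bind the compound themselves. BRD4 would be filed as a partner of CDK9 and cyclin T1, with a convincing database entry behind it. Yet that link explains BRD2 and BRD3 less well. All three share bromodomains, whose acetyl-lysine pockets can accommodate kinase-inhibitor scaffolds, so direct binding is the simpler explanation. I cannot prove that with these data, but a partner label could make the group overlook useful targets. BioGRID is dense enough to offer a similar excuse for almost any protein.

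In Perseus I will remove contaminants and decoys, log-transform, require three values in one group, impute and call enrichment at 5% FDR and at least twofold, labeling the rest background. Before assigning any partner label, I will group enriched non-kinases by UniProt domain and flag families sharing a ligand pocket as possible direct binders. CDK2, CDK9, AAK1, TBK1 and Aurora A will read "direct binder, enriched kinase with an ATP pocket." The partners will be cyclin A2 ("activates CDK2"), cyclin T1 ("complexes with CDK9"), AP2B1 ("AP-2 subunit associated with AAK1"), TANK ("TBK1 adaptor") and CDC37 ("kinase co-chaperone"). BRD2, BRD3 and BRD4 will read "direct binder, tentative, co-enriched bromodomain family," with BRD4's row adding "may also arrive through CDK9 and cyclin T1."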